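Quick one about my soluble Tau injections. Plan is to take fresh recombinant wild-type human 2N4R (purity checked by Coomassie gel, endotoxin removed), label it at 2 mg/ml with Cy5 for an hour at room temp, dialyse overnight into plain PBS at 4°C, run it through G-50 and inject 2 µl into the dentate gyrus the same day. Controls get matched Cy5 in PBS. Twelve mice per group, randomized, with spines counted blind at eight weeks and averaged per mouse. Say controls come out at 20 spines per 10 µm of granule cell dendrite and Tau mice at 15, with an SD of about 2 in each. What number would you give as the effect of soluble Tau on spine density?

I'd report a loss of 5 spines per 10 µm, or 25% relative to controls, with a 95% confidence interval of about 3.3 to 6.7 spines. With twelve mice per group and an SD of 2, the standard error of the difference is about 0.8, so the effect is clear (t about 6, p < 0.001).

The word "soluble" made me consider whether the protein could aggregate before injection, since neither Coomassie nor G-50 would rule that out. But unmodified, full-length wild-type Tau is very soluble and slow to assemble. Getting it to form fibrils generally takes an inducer such as heparin, seeds, or prolonged warm agitation. Yours is fresh, at roughly 45 µM, and spends an hour at room temperature and a night in cold PBS. Some disulfide-linked dimer may form, but that is still soluble Tau, and large assemblies should be negligible.

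The controls cover the injection and dye, and the mouse is the right unit of analysis. You can say that injecting soluble Tau reduced granule cell spine density by 25% at eight weeks.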